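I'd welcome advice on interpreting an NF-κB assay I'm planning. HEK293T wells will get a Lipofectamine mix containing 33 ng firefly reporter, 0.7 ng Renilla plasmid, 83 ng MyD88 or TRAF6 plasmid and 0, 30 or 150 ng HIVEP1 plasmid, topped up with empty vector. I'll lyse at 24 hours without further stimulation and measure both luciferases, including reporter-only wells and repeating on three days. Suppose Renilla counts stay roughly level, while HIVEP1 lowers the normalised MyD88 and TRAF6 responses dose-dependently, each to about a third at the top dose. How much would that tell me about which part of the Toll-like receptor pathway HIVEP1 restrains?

The logic rests on TRAF6 lying downstream of MyD88. An inhibitor acting only at the receptor, MyD88 or the IRAKs should largely spare signalling driven by excess TRAF6, whereas one acting at or below TRAF6 should suppress both responses.

One alternative is that the HIVEP1 plasmid simply reduces expression of the activators. HIVEP1 is a very large protein, and its plasmid outweighs theirs at the top dose. However, total DNA is constant, and general competition or toxicity severe enough to cut the response threefold should also lower Renilla. Level counts make that unlikely. A selective effect on the activators' promoter remains possible, particularly as the CMV promoter contains κB sites, but blotting for MyD88 and TRAF6 would check it easily.

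The larger issue is how much of the pathway lies below TRAF6. HIVEP1 is a nuclear zinc-finger protein that binds κB-like DNA sequences, so it could occupy the reporter's sites and compete with NF-κB directly. That alone could produce your whole result, including the similar suppression of both activators, with the cytoplasmic cascade working normally. It would be real repression, but it would not be specific to Toll-like receptors.

You could therefore conclude that overexpressed HIVEP1 restrains NF-κB-dependent transcription at or downstream of TRAF6, and that an action confined to MyD88 or above would not explain the data. You could not distinguish TRAF6 itself from TAK1, IKK, nuclear entry or DNA binding, although I would bet on the last. To narrow it down, drive the reporter with active IKKβ and with p65. Suppression of p65-driven activity would place the effect at the transcription factor or promoter, and its loss with a DNA-binding mutant of HIVEP1 would support competition at κB sites.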